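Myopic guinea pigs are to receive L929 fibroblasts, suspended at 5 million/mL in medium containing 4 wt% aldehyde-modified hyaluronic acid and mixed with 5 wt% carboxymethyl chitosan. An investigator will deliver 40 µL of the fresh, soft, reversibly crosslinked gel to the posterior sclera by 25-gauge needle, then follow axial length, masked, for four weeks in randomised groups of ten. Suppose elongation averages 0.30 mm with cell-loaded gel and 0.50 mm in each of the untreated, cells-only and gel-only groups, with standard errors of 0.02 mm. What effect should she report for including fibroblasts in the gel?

The effect of including fibroblasts comes from comparing cell-loaded gel with gel alone, since both groups receive the same material by the same injection. Elongation is 0.30 mm against 0.50 mm, a difference of 0.20 mm, or 40%. The standard error of that difference is √(0.02² + 0.02²), about 0.028 mm, which with ten animals per group gives a 95% confidence interval of roughly 0.14 to 0.26 mm. The difference is about seven standard errors, and randomisation and masking protect it against allocation and measurement bias.

Could shear in the needle kill the cells before they reach the sclera? A 25-gauge bore is roughly 250 µm across, more than ten times a cell's diameter, and is a routine size for injecting cells. A fresh, soft gel held together by reversible imine bonds also yields near the needle wall, so much of it travels as a plug with little internal shear. Heavy losses are therefore unlikely. Any modest loss would lower the live dose and tend to shrink the benefit, and it is already included in the measured outcome.

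The other controls complete the interpretation. Gel alone and cells alone both match the untreated group, so neither has a detectable effect by itself. The benefit depends on giving them together, as would be expected if the gel holds the cells against the sclera.

She should report that including fibroblasts in the gel reduced axial elongation over four weeks by 0.20 mm (95% confidence interval about 0.14 to 0.26 mm), a 40% reduction compared with gel alone.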